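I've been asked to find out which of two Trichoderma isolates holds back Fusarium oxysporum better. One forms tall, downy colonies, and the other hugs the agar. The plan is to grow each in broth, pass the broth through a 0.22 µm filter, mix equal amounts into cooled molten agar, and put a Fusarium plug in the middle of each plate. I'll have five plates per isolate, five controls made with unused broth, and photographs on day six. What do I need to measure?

The downy isolate makes me pause. When living Trichoderma overgrows a pathogen, thicker aerial growth can mean heavier colonization under the same visible area, and Trichoderma can get into an F. oxysporum colony along the agar as well. If I were comparing colonization on plates like that, I'd want Trichoderma DNA counts from whole colonies before accepting a tie.

But my broth goes through a 0.22 µm filter, which holds back hyphae and spores. Fusarium will be the only fungus growing on these plates, so there is no hidden colonization to miss. A Trichoderma qPCR would say nothing about how well the filtrate works.

What I need is how far the Fusarium spreads. I'll photograph every plate with a ruler in the frame, take two perpendicular diameters and average them. For each treated plate, I'll subtract that diameter from the control mean, divide by the control mean and multiply by 100. I'll compare the isolates on those inhibition percentages, and if they match within a tight margin, I'll report that the filtrates are similarly inhibitory.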